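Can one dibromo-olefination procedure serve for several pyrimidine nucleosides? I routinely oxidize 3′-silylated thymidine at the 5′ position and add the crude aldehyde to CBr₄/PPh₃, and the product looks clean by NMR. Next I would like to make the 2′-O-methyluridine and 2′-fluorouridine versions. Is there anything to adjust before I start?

Yes, both uridines need an N3 benzoyl group. Without it, they can give mostly a very polar product that neither heat nor waiting turns into olefin. Reaction between uracil and the aldehyde is suspected, though unconfirmed.

Mask the 5′-hydroxyl with dimethoxytrityl so that it cannot be esterified. Stir with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine at room temperature for 3–4 hours, work up, and detritylate. Oxidation and olefination should then deliver roughly half the theoretical amount. This applies to 3′-O-TBDPS compounds, so pilot other silyl groups.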